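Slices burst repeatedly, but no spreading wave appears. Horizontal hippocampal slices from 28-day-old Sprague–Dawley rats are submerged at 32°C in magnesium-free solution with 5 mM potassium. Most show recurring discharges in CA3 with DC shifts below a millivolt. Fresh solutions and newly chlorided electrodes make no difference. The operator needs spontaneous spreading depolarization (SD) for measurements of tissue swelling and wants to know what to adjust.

The likely cause is the preparation. Seizure-like bursting with little or no SD is normal for submerged rat slices, and younger rats or better perfusion are unlikely to change it.

To check, run mouse slices with solution passing over and under them. Roughly 80% should develop SD within an hour, versus about 20% with flow over the top only, although your rates may differ. If mice also fail, inspect the rig.

To fix the problem, adopt that mouse preparation. For rats, use a true interface chamber, or apply focal potassium if triggered waves are acceptable.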